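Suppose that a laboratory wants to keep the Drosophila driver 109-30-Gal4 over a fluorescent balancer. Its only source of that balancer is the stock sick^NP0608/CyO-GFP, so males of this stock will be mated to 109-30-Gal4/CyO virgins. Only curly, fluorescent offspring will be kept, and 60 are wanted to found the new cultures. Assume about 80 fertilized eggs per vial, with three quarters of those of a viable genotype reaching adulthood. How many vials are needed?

Offspring counts in a balanced cross arise from two events. Segregation divides the eggs among four equally likely genotypes, and survival then determines how many of each become adults.

Survival can be surprising when an enhancer-trap driver is involved, because its chromosome can act as a mutant. The 109-30-Gal4 insertion lies in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608. The failure has been reported only briefly, so survivors remain possible, but anyone wanting both insertions in one fly should expect few or none instead of one third of the adults. Work that needs such a combination should begin with identifying the driver's host gene and testing survival in a small cross.

Here, however, the wanted fly receives the driver from its mother and the balancer from its father. It never inherits the sick^NP0608 chromosome, so the ordinary calculation applies.

1. List the genotypes. They are driver/CyO-GFP, mutant/CyO, driver/mutant and CyO/CyO-GFP, each making up one quarter of the eggs.
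2. Identify the wanted class. Animals with two balancers die, so the curly, fluorescent adults are driver/CyO-GFP.
3. Calculate the yield per vial. Multiplying the eggs by the genotype's share and by ordinary survival gives 80 × 1/4 × 3/4 = 15 adults.
4. Divide the target by the yield, which gives 60/15 = 4 vials. This meets the target only on average, so a spare is sensible.
5. Collect curly, fluorescent males and virgin females, and mate them to establish the stock.

Losing the straight-winged class raises the wanted flies' share of the adults from one third to about one half. It leaves their expected number unchanged, because they still come from one quarter of the eggs. Set up four vials and a spare, and collect as usual.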